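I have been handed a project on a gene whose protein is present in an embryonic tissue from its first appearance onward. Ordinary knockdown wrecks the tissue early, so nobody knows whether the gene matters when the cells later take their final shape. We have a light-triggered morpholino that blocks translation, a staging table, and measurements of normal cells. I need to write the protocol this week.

What I need is for the protein to be gone when shaping starts. Release, target binding and decay of the old protein can together take almost a day, so last-minute illumination risks a false negative. I will uncage about 22 hours before onset, even if the early stage is still under way. I will also try leads of 28, 16 and 10 hours, keeping the shortest that gives a strong effect in well-organized tissue. Few genes underpin that starting figure, so I will check depletion by staining at onset.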